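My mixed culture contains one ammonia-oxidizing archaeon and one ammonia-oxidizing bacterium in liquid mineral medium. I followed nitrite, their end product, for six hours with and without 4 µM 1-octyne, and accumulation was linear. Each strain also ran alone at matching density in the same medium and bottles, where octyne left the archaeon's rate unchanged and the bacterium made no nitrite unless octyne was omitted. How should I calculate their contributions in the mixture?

Use ordinary subtraction. Octyne overstates the archaeal contribution when bacteria keep oxidizing ammonia in its presence, as can happen in sediment. Your single-strain bottles show that, under these very conditions, the dose stops the bacterium and spares the archaeon.

Fit a straight line to nitrite against time for each mixed bottle. The mean slope with octyne is the archaeal rate, and the uninhibited slope minus that value is the bacterial rate. Divide each by the uninhibited slope and report the shares with their replicate uncertainty. You need no further correction.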